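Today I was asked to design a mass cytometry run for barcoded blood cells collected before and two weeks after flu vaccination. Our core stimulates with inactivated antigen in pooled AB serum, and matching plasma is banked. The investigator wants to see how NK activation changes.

Most people would start by comparing CD107a and CD25, but pooled IgG already supports both, so they'll barely shift on any instrument. CD25 reflects IgG and type I interferon, not detectably IL-2.

I'll measure cellular change by IFN-γ in intact and protein G-depleted halves of one lot, grouped by cytomegalovirus status. For antibody effects, I'll compare CD107a on identical baseline cells given pre- or post-vaccination plasma, keeping vaccine types separate. Injection can raise it, but labs disagree, so I'll pilot the direction and check that depletion spares IFN-γ.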